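A volunteer steering a rotated cursor is occasionally told to stop compensating and reach straight at the target. Any remaining deviation is scored as unconscious learning. Some deliberate aiming probably survives the instruction, inflating the score most when aiming is strongest.

Likewise, a traditional mutation meant to stop bacterial RNA polymerase from binding a stress signal spares several contacts. Some binding may persist, making the site seem unimportant. In both cases, a supposed zero may contain some of the activity it should exclude.

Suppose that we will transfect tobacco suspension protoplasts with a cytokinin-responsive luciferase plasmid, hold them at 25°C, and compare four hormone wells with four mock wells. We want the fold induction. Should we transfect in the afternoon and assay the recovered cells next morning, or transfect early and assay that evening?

Either schedule treats an unstimulated system as silent. Yet a small leak becomes substantial if its product collects. Here the uninduced promoter corresponds to the lingering aim or binding, and waiting probably lets luciferase build up. Fold induction is 1 + S/B, for hormone-dependent signal S and background B, so a growing background makes a good promoter look feeble. The remedy differs from those needed above, since we can leave the leak alone and shorten its running time.

In Arabidopsis suspension protoplasts, an overnight rest hides most reporter induction, although native genes still respond. For tobacco this is a suspicion, so start with the same-day schedule: add 200 µM luciferin at 6 hours and hormone at 7. Compare rests of 4, 6 and 8 hours with overnight, and keep whichever best separates treated from mock wells relative to replicate noise.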